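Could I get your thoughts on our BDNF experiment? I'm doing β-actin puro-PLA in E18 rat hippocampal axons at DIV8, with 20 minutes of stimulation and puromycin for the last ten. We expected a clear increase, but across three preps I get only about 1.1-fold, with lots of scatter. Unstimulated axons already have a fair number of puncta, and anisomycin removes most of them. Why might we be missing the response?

My best bet is that baseline translation is already high, leaving BDNF little room to increase it. The anisomycin result suggests the labelling itself works. I'd consider these causes, in order:

1. The medium is already stimulating the axons. B27 contains insulin, and conditioned medium carries endogenous BDNF. Rest cultures in unsupplemented Neurobasal for two hours, then add BDNF or vehicle in a small, warm volume.

2. You're averaging away a local response. Score growth cones and the distal 50 µm separately from shafts, using tau-positive, MAP2-negative axons. Analyse about 30 per condition blind, treating each prep as one replicate.

3. The BDNF has lost activity. Use a fresh aliquot, stored with BSA carrier, at 50 to 100 ng/mL.

4. The assay misses the peak or saturates. Try five-minute puromycin pulses ending at 10, 20 and 30 minutes, and dilute the primaries if puncta merge.

To separate these in one prep, compare rested and unrested cultures with and without BDNF, staining sister coverslips for phospho-ERK at ten minutes and total puromycin at twenty. No ERK response in either points to the BDNF or TrkB. A response only after resting implicates the medium. If both markers rise but PLA stays flat, look at timing and scoring.

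If that fails, try DIV3 to 5, when growth cones are more plentiful and active. If you're bath labelling, protein arriving from cell bodies could also raise the baseline, and anisomycin would remove that signal too. This may be minor for β-actin, but you can check in microfluidic chambers by comparing axonal puncta after axon-only and soma-only puromycin.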